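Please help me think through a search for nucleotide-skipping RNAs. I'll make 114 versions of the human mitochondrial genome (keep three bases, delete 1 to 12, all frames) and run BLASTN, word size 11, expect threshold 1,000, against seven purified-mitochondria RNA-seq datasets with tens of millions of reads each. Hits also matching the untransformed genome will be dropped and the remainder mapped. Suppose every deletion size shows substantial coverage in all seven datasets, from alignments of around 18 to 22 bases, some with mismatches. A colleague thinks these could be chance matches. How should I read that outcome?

The search begins with about 600,000 bases of artificial sequence, roughly 50,000 for each deletion size. The reads come mostly from ordinary mitochondrial RNA, but purification also carries over cytosolic and nuclear transcripts, and sequencing adds errors. Each dataset supplies a few billion bases in which a short resemblance might occur.

There are about 70 billion possible 18-base sequences. Against three billion random bases, searched on both strands, a given 18-mer has roughly a one-in-ten chance of an exact match, and allowing one mismatch multiplies the opportunities about fiftyfold. Real libraries are highly redundant, which lowers those figures, but even tens of millions of distinct bases would give many thousands of near matches across the queries. A word size of 11 and an expect threshold of 1,000 readily admit such alignments. Chance is therefore large enough to explain the result.

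The filter removes recognisable ordinary mitochondrial hits, but leaves matches to nuclear transcripts, adapters and other contaminants. Mapping then places the survivors on the artificial genomes and turns them into coverage, while the unaligned remainder of each read is ignored. That remainder is the informative part. A real nucleotide-skipping RNA should generally keep matching along the read, whereas a coincidence stops after about 20 bases. Agreement among seven datasets adds little, since all contain similar human sequences and face identical queries.

The colleague is most likely right: this outcome is expected background and provides no evidence of nucleotide skipping. Coverage at every deletion size fits that reading. Shuffled queries preserving length and dinucleotide composition, processed identically, should give comparable coverage. Credible candidates would need near-full-length read matches, such as 50 bases or more, no better explanation in the nuclear genome or transcriptome, and a clear excess over those controls.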